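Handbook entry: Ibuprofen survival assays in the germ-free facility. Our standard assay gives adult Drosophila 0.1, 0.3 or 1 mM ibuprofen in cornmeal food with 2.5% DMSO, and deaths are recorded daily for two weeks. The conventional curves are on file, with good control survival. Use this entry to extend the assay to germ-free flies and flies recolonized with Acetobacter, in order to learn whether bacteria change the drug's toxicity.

The 2.5% DMSO in this recipe has only been checked in flies that have microbes. It can kill germ-free adults within days, making ibuprofen seem more toxic without bacteria. Keeping it to match the filed curves risks the whole cohort, because a solvent-free control can show what went wrong but cannot restore the dose response.

1. Reduce DMSO to 0.25% or less before preparing any food. The most sensitive group sets the limit.

2. Divide each dose by the solvent fraction to obtain its stock. At 0.25%, prepare 40, 120 and 400 mM stocks and add 250 µL per 100 mL, so every dose carries equal solvent.

3. Check that the strongest stock dissolves before filter sterilizing, since filters remove undissolved drug. If it will not, lower the top dose, disperse the drug directly in food or validate another vehicle. Any increase in DMSO needs a germ-free test first.

4. Pilot vehicle against solvent-free cornmeal food in germ-free flies, ideally for both weeks. Support for 0.25% comes from a single strain, and no safe threshold is known. Count males and females separately, because lethal concentrations can differ about twofold in either direction.

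5. Run all groups at the new level, including fresh conventional flies. This is how we preserve comparability.

6. Give each microbial condition both vehicle and solvent-free vials. Recolonization does not guarantee protection, and flies carrying Acetobacter can fare worse on dilute DMSO than germ-free flies.

7. Read the controls first. If vehicle survival falls behind solvent-free survival in any condition, reduce DMSO and repeat, because solvent deaths will distort that curve.

8. Measure ibuprofen's effect against each condition's own vehicle, then compare those effects. This keeps baseline survival differences from being credited to the drug.

Skip the adjustment only for water-delivered compounds or a vehicle already validated in the same germ-free line, diet and duration.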